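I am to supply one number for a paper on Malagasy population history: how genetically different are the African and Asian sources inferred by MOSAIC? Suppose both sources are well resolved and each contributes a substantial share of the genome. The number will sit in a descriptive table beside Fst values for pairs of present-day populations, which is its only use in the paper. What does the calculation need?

Source Fst causes trouble when it is offered as evidence that local ancestry calls are good. In real human MOSAIC fits it hardly tracks expected accuracy at all. If I were vouching for the calls, I would want expected accuracy and Rst, which describes how differently the donor panels relate to the sources.

This table, though, asks only about divergence, and divergence is what Fst measures. No statement about accuracy depends on my entry. Rst would answer another question and could not be compared with the neighbouring rows. Both ancestries are also plentiful, so I am clear of the breakdown that comes with a tiny minor component.

I will assign segments to their most probable ancestry and treat the resulting partial genomes as two samples. Coverage of each source will vary along the genome, so I will use site-specific counts in the Weir–Cockerham estimator. I will sum the numerators over sites, sum the denominators, and divide once. That value goes in the table as the Fst between inferred sources.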